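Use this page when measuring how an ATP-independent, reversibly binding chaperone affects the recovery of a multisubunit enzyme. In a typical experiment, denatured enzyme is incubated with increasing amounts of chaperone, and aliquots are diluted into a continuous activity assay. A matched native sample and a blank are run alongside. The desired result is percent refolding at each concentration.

1. Record until the slope stops increasing, initially allowing 30–60 minutes with ample substrate. Bound subunits may be nearly folded, but rebinding can delay their assembly for ten minutes or more.
2. Fit each trace's steepest sustained linear region, because initial rates miss progressively more enzyme as chaperone increases.
3. Report 100 × (sample slope − blank)/(native slope − blank), which counts subunits capable of assembling.
4. Confirm that more enzyme at the same chaperone ratio shortens the lag, because the evidence comes from GAPDH with trigger factor.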